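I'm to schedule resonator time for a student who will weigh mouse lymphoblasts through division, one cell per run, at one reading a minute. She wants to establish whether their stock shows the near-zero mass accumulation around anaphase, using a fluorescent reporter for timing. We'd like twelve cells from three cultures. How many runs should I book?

Reading growth from a bulk signal gives me pause, because unrelated contributions can inflate it. Untranslated-tail reads similarly exaggerate some peptides' abundance in gland sequencing.

In dividing cells, swelling can steepen the mass slope, possibly through ion uptake, and pass for extra biosynthesis even when translation also rises. If she were interpreting the rise just after mitotic entry, that would change my booking. But she is scoring the pause around anaphase, which swelling doesn't explain and which should be there with or without it.

Ordinary traces will do. I'll book twelve runs, four per culture, with a few spares for lost cells, and have her align the slopes on anaphase onset.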